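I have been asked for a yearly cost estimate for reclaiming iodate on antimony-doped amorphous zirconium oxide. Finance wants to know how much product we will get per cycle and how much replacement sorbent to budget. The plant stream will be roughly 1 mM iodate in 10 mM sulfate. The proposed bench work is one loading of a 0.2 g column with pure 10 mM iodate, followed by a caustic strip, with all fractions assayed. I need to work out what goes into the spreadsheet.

My estimate rests on capacity and recovery, and the proposed run would distort both. Pure 10 mM iodate gives around ten times the capacity available from this stream, so I would overpromise product. It also leaves a tenth to a fifth on the oxide after stripping. If I entered that as a loss on every cycle, I could budget for replacements we never need, because 1 mM iodate with sulfate usually strips completely.

The residue might be iodate bonded to sites that sulfate would otherwise occupy, or it might come from heavy loading alone. Neither explanation is established, and my costing does not need one. It needs measurements on plant liquor, which I will make as follows.

1. I will load fresh sorbent with the stream at its own pH until outlet iodate holds steady at the feed concentration. A chloride or nitrate mock-up would compete too weakly.
2. I will rinse with about 15 mL of deionized water and calculate bound iodate as the amount fed minus the amounts in the effluent and rinse.
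3. I will pass 0.1 M NaOH until further release is negligible. Stripped over bound gives recovery. If there is a gap, I will have solid from a spare column, treated the same way, analyzed for iodine.
4. I will wash the bed, pass 0.1 M HCl until inlet and outlet pH agree, and rinse briefly. With sulfate-rich feed this restores uptake fully, while 1 M NaCl or the caustic alone restores only part.
5. I will continue to about four cycles. Fresh doped oxide can bind and return less the first time even with this much sulfate, so that cycle gets its own row.

Product per cycle at saturation is bed mass times capacity times recovery. Four cycles cannot establish a year's service life, so I will mark the replacement allowance as provisional. I will cost startup from cycle one and routine production from the later cycles, with the acid included.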